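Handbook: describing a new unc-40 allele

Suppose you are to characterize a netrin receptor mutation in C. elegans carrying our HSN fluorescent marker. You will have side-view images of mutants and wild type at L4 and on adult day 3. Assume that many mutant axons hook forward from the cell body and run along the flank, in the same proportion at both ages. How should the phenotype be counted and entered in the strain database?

A hooked HSN axon needs a more careful interpretation when it appears after outgrowth. In worms with pan-neuronal APOE4, nearly all axons project properly overall at L4 and abnormal paths accumulate in adults, so dismissing them as guidance errors loses a readout that tracks egg-laying failure. Here the defect is already at its full frequency at L4. The ordinary developmental reading applies.

1. Code the images before scoring, so that knowledge of genotype cannot sway borderline calls.

2. Keep only worms lying squarely on their sides, because rotation changes an axon's apparent direction.

3. Record whether each axon reaches the ventral nerve cord by the normal route, since that is the guidance task being tested. Note soma position too, as HSN migrates before extending its axon.

4. Compare misrouted fractions in mutant and wild type at L4, the sampled stage closest to outgrowth. List the adult counts alongside to show that the defect persists without increasing.

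5. Enter the phenotype as an HSN axon guidance defect, with its penetrance, because the wrong route is taken during development.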